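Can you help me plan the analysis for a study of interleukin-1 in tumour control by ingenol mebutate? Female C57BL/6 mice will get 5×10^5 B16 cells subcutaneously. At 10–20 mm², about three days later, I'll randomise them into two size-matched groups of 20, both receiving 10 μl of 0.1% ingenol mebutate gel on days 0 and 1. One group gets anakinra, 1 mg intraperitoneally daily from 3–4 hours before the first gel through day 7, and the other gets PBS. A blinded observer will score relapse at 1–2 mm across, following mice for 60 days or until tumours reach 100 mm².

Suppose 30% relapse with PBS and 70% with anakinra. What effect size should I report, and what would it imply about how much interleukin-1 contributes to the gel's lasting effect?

Report an absolute increase in relapse by day 60 of 40 percentage points (14/20 versus 6/20; 95% confidence interval roughly 9 to 62 points). The relative risk is 2.3 (roughly 1.1 to 4.8), and a two-sided Fisher's exact test gives p of about 0.03. Lasting control falls from 70% to 30%, implying that a little over half of the gel's durable responses depend on interleukin-1 signalling around the time of treatment.

That fraction comes from (70 − 30)/70, or 57%, and takes lasting control without gel as essentially zero, which is reasonable for established B16 tumours. With 20 mice per group it is imprecise, with an interval of roughly 10% to 80%, so describe it as a substantial contribution. Anakinra is short-lived and daily dosing may leave some signalling intact, so the remaining responses are not necessarily independent of interleukin-1. It also blocks both IL-1α and IL-1β, so the result applies to their shared receptor.

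You might wonder whether anakinra simply changes B16 growth, since there is no group given it without gel. To explain this result, it would have to turn tumours that would have been eliminated into ones that return. B16 already grows aggressively without help, dosing ends on day 7, and follow-up continues for more than seven further weeks. A modest change in growth rate would move a relapse by days, with little effect on whether it occurs by day 60. Interleukin-1 also tends to support the growth of untreated tumours, so blocking it would, if anything, work against the difference you describe. This does not alter the interpretation.

Make the day-60 relapse proportion your primary endpoint, with each mouse analysed as randomised. Show Kaplan–Meier curves of relapse-free time with a log-rank test as support, and treat time to 100 mm² as secondary.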